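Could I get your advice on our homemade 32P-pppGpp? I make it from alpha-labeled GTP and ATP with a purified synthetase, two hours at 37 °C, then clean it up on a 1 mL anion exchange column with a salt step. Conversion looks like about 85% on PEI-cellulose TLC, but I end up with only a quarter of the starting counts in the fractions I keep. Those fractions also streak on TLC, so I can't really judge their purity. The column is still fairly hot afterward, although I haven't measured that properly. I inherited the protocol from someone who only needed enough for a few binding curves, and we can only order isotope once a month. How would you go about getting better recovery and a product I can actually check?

My best bet is that the missing product is still on the column, because pppGpp binds very tightly, and that salt in your fractions causes the streaking. I'd work through these in order:

1. Check for incomplete elution. Count equal aliquots of the load, flow-through, washes and all fractions, and survey the column. Then strip it with 2 M LiCl, buffered near pH 7.5. If that releases product, strengthen or lengthen your elution. Counts in the flow-through instead mean you should dilute the load to below about 50 mM salt.

2. Test for salt interference. Spot crude reaction with and without elution buffer. If only the salty sample streaks, dilute fractions tenfold and spot 0.5 to 1 µL. You can also soak the spotted plate in methanol for 10 minutes to remove LiCl, then dry it. Develop in 1.5 M KH2PO4, pH 3.4, beside labeled GTP, which runs well ahead of pppGpp.

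3. Consider breakdown if discrete faster spots or smearing persist after dilution. The 3' pyrophosphate is labile, so keep fractions cold and near neutral, and freeze aliquots promptly.

For the next prep, I'd use only 0.1 to 0.2 mL of resin and elute with 0.1, 0.2, 0.3, 0.5 and 1 M LiCl, about five bed volumes each, checking fractions before pooling. If you need it salt-free, use a gradient up to 1 M of fresh triethylammonium bicarbonate and lyophilize. Work out the conditions with a few percent of one reaction or leftover material. Even month-old label retains nearly a quarter of its activity.

If this is for routine binding assays, you may not need the column. Try more enzyme to improve conversion, then remove it with a 10 kDa spin filter. ATP, AMP and some labeled GTP will remain, so confirm that cold pppGpp competes and include a cold GTP control. For accurate affinities, particularly with GTPases, keep the purification.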